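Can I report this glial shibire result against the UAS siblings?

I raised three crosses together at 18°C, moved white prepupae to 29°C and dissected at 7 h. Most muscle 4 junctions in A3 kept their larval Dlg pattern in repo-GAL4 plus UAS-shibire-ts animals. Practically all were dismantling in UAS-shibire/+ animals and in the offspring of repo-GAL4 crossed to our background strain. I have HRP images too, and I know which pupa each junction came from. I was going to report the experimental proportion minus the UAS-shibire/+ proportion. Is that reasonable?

Look first at the animals carrying the driver without shibire, because they decide whether that subtraction is fair. Yours dismantled normally under the same conditions, so go ahead.

The comparison misleads when the driver stock stalls dismantling on its own. Some repo-GAL4 stocks can leave half or more of junctions intact at this age and temperature, while UAS-only animals give no hint of trouble. Most of the supposed shibire effect can then be background. How widespread that is remains unclear, which is why the cross belongs in everyone's first round. You included it, and you have no reason to backcross or apply anyone else's correction.

To finish the analysis:

1. Apply one definition to all genotypes. Call a junction postsynaptically arrested if Dlg forms an unbroken surround on the boutons and there are no filopodia.
2. Score the HRP channel separately, counting arrest where at least two distinct boutons remain linked. A little presynaptic arrest in controls is unsurprising.
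3. Subtract the control proportion from the experimental proportion for each score. Strictly, you use the higher control, but with both near zero for Dlg this gives essentially the number you planned to report.
4. Get a confidence interval by resampling whole pupae within each genotype, keeping each animal's junctions together.
5. Show all three genotypes, with counts of animals and junctions, so that readers can see the clean baselines.
6. Check that developmental landmarks appeared on time, since a generally delayed pupa would also have younger-looking junctions.

As with any GAL4 result, agreement from an independent glial driver with a low baseline would strengthen the conclusion. Provided development was on schedule, you can say that expressing shibire in glia impairs postsynaptic dismantling at 7 h. The difference does not tell you what fraction of the work glia do, or whether they engulf anything.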